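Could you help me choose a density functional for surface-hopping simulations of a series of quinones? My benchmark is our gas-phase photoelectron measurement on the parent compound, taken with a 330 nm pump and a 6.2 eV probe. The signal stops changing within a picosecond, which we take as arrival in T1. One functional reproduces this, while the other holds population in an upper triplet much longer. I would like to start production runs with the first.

Your choice depends on whether the experiment could detect that upper triplet. Photoionization usually takes away the excited electron without moving the hole. If the hole lies deep, the matching cation state may be out of reach, and you would be rewarding a functional for skipping a real step.

First, obtain the leading configuration of every populated state. Pay particular attention to triplets whose configuration appears in no low singlet. Delete the excited electron to find each cation partner, then calculate both energies at the excited state's geometry. The outgoing electron has about 6.2 eV − [E(cation partner) − E(excited state)].

A result near or below zero makes the benchmark suspect, although it does not prove that a slow step exists. Test it with extreme-ultraviolet ionization, or with broadband transient absorption in an alkane using your 330 nm pump. Matching decay and growth would support transfer between triplets. Since cooling can imitate that, try another solvent, and get gas-phase confirmation before scoring functionals numerically.

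If every channel is comfortably open and overlap is excluded, keep your benchmark.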